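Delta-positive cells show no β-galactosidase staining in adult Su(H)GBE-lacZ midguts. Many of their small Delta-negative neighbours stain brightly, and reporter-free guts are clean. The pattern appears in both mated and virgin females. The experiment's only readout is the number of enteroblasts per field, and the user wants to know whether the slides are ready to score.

Score the slides as planned, because this is the expected pattern. Su(H)GBE-lacZ becomes a problem when you need to measure the faint Notch activity of stem cells, which requires E(spl)mβ-lacZ and a Notch RNAi check. Here you are only counting enteroblasts, and the standard reporter identifies them well. Blank stem cells make that task easier. Count the small, β-galactosidase-positive, Delta-negative cells using the same gut region, field size and threshold in both groups, then compare the averages per gut.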